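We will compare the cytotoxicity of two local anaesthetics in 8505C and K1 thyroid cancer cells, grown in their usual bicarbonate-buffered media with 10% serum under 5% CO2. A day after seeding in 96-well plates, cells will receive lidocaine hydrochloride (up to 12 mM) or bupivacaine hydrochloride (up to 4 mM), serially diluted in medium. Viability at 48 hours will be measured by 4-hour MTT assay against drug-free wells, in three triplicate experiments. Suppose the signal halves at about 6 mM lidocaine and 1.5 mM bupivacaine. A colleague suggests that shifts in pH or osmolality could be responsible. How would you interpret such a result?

Let's suppose our conclusion proved wrong even though the drug-free wells looked healthy. Those wells receive neither the extra solute nor the acid, so we should put numbers on both. Each hydrochloride gives about two particles, so 6 mM lidocaine adds roughly 12 mOsm/kg and 1.5 mM bupivacaine roughly 3, against a background near 300. Halving the signal osmotically would probably take something like 100 or more. The two drugs also reach the same effect at fourfold different solute loads.

For pH, we have weak acids with pKa values near 7.9 and 8.1. At pH 7.4, roughly a quarter of the lidocaine and a sixth of the bupivacaine give up a proton, releasing about 1.5 and 0.25 mM acid. Against roughly 24 mM bicarbonate with CO2 held constant, that lowers pH by a few hundredths of a unit, and by less than about a tenth even at the top doses. We would need a sustained fall of many tenths to explain the result.

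The other step those controls cannot check is the translation from formazan to cell death. MTT responds to both cell number and reducing activity, and these drugs can slow proliferation and disturb mitochondria. That could account for a meaningful share of the decline, so half the signal need not mean half the cells died. It would still be a harmful effect of the drugs, and is unlikely to reverse a fourfold potency difference.

We should therefore read this as real, dose-dependent drug toxicity, with bupivacaine about four times as potent as lidocaine, consistent with its greater lipophilicity. Shifts in medium pH and osmolality are far too small to explain it. We can report about 6 and 1.5 mM as 48-hour MTT IC50 values, adding a direct death measurement only if we want to claim killing specifically.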